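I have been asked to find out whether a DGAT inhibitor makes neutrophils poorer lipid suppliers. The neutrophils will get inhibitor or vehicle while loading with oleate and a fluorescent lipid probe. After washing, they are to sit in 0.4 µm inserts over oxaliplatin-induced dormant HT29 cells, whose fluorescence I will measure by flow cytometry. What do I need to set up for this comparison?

I should add unfiltered conditioned medium from both donor groups. Such medium can label dormant colorectal cancer cells when a 0.4 µm insert shows no transfer, so inserts alone might leave me comparing two blanks.

I will split each batch, filter half at 0.4 µm through the insert's membrane material, and match volumes and exposure times. Other wells get the final donor wash or probe-only medium, filtered and unfiltered. A wash that labels cells means fixing carryover first, while probe signal lost on filtration suggests adsorption or aggregates. I also need viability for both groups, since an inhibitor that kills neutrophils could change how much labeled debris they shed.

Is this certain to reveal real delivery? No. The discrepancy rests on qualitative fluorescence in this one cell pairing, and nobody has pinned down why it happens. The medium could simply carry leaked dye, even after a clean wash.

I will run both formats and credit a DGAT effect only if vehicle-treated donors show transfer and isotope-labeled fatty acid confirms the reduction.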